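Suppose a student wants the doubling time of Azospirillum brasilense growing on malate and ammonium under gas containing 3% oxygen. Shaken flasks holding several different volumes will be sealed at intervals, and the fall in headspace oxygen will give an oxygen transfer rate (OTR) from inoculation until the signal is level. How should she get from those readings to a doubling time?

With constant uptake q per unit biomass, exponential growth gives OTR = qX₀exp(μt), so ln(OTR) = ln(qX₀) + μt. Supply caps OTR at the transfer coefficient times oxygen solubility under the feed, but nothing requires the line to hold until then. In oxygen-poor Methylococcus capsulatus cultures it bends hours earlier, so fitting up to the plateau underestimates μ. For Azospirillum this is open, so she should inspect her logarithmic plot. Larger fills plateauing lower, near their caps, indicate transfer limitation. She should fit only the first straight rise and report ln(2)/μ.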